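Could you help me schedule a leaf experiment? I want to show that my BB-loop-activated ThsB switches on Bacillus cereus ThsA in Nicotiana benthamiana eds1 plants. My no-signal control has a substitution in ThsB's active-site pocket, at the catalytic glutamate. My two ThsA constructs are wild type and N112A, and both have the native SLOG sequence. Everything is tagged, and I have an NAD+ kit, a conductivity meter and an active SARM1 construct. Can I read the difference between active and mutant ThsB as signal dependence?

Yes, you can. Pocket mutants become doubtful controls when the change lies in ThsA's SLOG sensor, which appears to hold the NADase in check, so that damaging it can turn the enzyme on. Your pocket substitution disables the producer, and both ThsA constructs have an intact sensor. The standard comparison therefore applies.

1. Lay out your main pair on the same leaves, with wild-type ThsA plus active ThsB on one side and wild-type ThsA plus the glutamate mutant on the other. Use several plants and alternate the positions.
2. Include the routine controls. These are wild-type ThsA alone, each ThsB alone, N112A with active ThsB, empty vector, and SARM1 as the positive control for depletion and death.
3. On day zero, infiltrate each strain at an OD600 of 0.4, topping up with empty vector to a total of 0.8. Should active ThsB lower NAD+ or injure tissue alone, dilute it until it stops, and use its mutant at the same density.
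4. At about 40 hours, collect equal amounts of tissue for NAD+. Save some for an immunoblot to confirm that the paired treatments contain similar amounts of each protein.
5. Begin conductivity readings on day three, using rinsed discs floated in equal volumes of water.
6. Photograph and score the remaining patches on day five or six, preferably with the labels hidden.
7. Calculate the difference between your main treatments within each plant, and treat plants as the replicates.

Expect wild-type ThsA to lower NAD+ mildly even with dead ThsB, since it has some basal activity. Further depletion with active ThsB supports signal-dependent activation, and its absence with N112A shows that ThsA catalysis is required. Partial depletion can occur without death, so let NAD+ be your primary outcome. You already have the constructs you need.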